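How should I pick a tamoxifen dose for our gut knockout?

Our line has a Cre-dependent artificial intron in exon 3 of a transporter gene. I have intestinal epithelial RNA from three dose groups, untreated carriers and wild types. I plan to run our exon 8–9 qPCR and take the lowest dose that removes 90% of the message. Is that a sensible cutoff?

Apply it to the junction between exon 3's post-insertion segment and exon 4, with wild type as the baseline. The cassette's donor can jump directly to exon 4, omitting that segment from some RNA before Cre and practically all after recombination at a susceptible locus. Exons 8–9 remain, so untreated carriers may look normal and an effective dose inadequate. Also verify that your site makes the omission a frameshift, or choose another, since functional protein could survive. Reports conflict and prevalence is unknown, so compare both assays in your line.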